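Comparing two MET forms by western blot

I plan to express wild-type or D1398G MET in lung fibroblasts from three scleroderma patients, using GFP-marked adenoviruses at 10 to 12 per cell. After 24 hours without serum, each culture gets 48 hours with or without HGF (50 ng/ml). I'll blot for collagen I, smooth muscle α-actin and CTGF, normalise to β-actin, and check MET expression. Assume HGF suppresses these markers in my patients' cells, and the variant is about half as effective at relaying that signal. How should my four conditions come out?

The two cultures without HGF should have similarly high collagen I, smooth muscle α-actin and CTGF. Wild-type MET with HGF should be lowest, and D1398G with HGF should be intermediate. For illustration, if HGF takes a marker from 100 to 40 with wild-type MET, expect roughly 70 with the variant.

This follows because HGF activates both receptors, but the variant relays less of the suppressive signal. The cells' own MET also responds in both groups, which may narrow the gap somewhat. CTGF turns over quickly and may fall more clearly by 48 hours than the longer-lived α-actin.

Adenovirus or extra receptor could shift the starting levels, but all four conditions receive the same modest viral dose, and each construct has its own untreated baseline. A shared shift therefore largely cancels. Distorting the comparison would take markedly unequal receptor levels, which your MET blot would reveal, or enough ligand-independent signalling to exhaust the response, which is unlikely at this dose.

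Express each HGF result relative to its matching untreated culture, and compare the two constructs within each patient.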